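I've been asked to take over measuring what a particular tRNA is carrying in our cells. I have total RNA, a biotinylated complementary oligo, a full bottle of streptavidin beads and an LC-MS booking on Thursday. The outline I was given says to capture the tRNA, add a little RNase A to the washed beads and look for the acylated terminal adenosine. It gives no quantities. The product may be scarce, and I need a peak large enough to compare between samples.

My instinct is to be generous with beads, but I have to get the product back off them too. Once all the probe can bind, more beads add almost nothing to capture. In about 20 µl, twice the necessary amount could leave me with well under half my peak. Poor digestion is the likely reason, though product might also stick or become trapped.

So I'll begin with the oligonucleotide capacity on the bottle. Milligrams needed are about 1.25 × pmol of probe ÷ capacity in pmol/mg. For 500 pmol and a rating of 1,250, that means 0.5 mg. If the rating is lower, I'll try less probe before accepting a bulkier pellet.

I'll anneal the probe with 250 µg of RNA in 500 µl of 2× SSC, pH 4.8, at 50°C for an hour, then cool, capture and wash in that buffer. The beads go into 10 µl of buffer plus 11 µl of RNase A (1.5 U/µl in 200 mM sodium acetate). After ten minutes at room temperature, I'll stop the reaction with 2.2 µl of 50% trichloroacetic acid.

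Next I'll spin, remove a fixed aliquot, add a fixed amount of leucine-enkephalin and measure the remaining liquid, since wash carryover varies. My result is the summed 2′ and 3′ peak area divided by the standard's area, multiplied by total supernatant volume over aliquot volume. That correction won't rescue an oversized pellet. Tubes without RNase or with an unrelated probe should be blank.

Support for this bead amount is thin, and less might do. I'll split one preparation across half, once and twice my calculated mass, three tubes each, and keep the lowest that gives nearly full signal.

If the peak is still small, I'll reach for more RNA first, as extra probe is a doubtful help. Then I'll fix both RNA and beads for all samples, because signal needn't scale with input and shifting recovery would look like shifting charging.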